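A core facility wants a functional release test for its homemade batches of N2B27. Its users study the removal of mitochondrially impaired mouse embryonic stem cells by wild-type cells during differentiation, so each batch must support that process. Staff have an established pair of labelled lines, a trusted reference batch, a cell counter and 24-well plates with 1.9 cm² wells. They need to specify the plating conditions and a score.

The intuitive specification is a confluent well, for maximum rivalry. Working back from the counts leads elsewhere.

Let A be the impaired line's final-to-seeded ratio alone. If neighbours remove a fraction E of that yield, the ratio in mixture is M = A(1 − E). Thus E = 1 − M/A.

E depends on extracellular L-proline, which represses the ATF4 response preserving impaired cells. Proline available per cell equals concentration times volume divided by cell number. Raising cell number shrinks that allowance, so confluence could push E towards zero and fail a good batch.

It follows that plating should be light: 19,000 cells of each line per well, or 38,000 for either alone. Supply about 0.2 mM proline in a fixed volume, renewed daily. Concentration cannot safely substitute for sparseness, because surplus proline kills monocultures too. Determine E on days three and four.

Depletion is an inference, and laboratories report differing density effects. Therefore, test halved and doubled seeding in the reference medium, fix the density giving the largest E with healthy monocultures, and compare every batch there.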